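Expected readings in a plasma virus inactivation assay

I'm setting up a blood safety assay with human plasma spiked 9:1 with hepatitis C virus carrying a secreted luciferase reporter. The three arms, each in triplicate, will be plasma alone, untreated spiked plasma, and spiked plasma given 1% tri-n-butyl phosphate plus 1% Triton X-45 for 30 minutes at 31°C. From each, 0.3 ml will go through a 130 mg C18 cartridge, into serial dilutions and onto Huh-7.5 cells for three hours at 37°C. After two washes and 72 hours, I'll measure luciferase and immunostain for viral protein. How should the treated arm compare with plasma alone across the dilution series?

The luminometer responds to active luciferase in the medium. After washing and 72 hours of culture, that should come mainly from living cells in which the virus has entered and replicated. Hepatitis C virus needs its lipid envelope for entry, and 1% solvent with 1% detergent disrupts such envelopes rapidly.

Signal could also vanish if residual reagents killed the cells. Each 0.3 ml portion contains about 3 mg of each reagent, together just under 5% of the sorbent mass. That is a substantial but reasonable load for such strongly retained compounds, and C18 is an established way of removing them from plasma. Any small breakthrough then falls with each dilution, and contact lasts only three hours. If inactivation had failed and toxicity were hiding it, the strongest wells would show damaged monolayers at staining, with infection emerging at higher dilutions. Concealment across the series would require gross cartridge failure, which is unlikely and would be visible.

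Conversely, luciferase already present in the virus stock could survive treatment and give light without infection. However, the stock is diluted tenfold in plasma and again in the series, and removing the inoculum and washing twice should reduce it by roughly another thousandfold or more. Any remainder should be at most a small excess in the strongest wells, without stained cells. Medium sampled just after washing would identify it.

The treated arm should therefore read at or very near plasma alone throughout the series, with comparable monolayers and no specific viral staining. Untreated spiked plasma should give a much higher signal and stained cells, both declining with dilution, confirming that infectious virus passes through the cartridge. This pattern supports inactivation to the detection limit, with the demonstrable reduction set by the untreated arm's titre.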